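It is easy to mistake a stubborn person for an adventurous one. Psychologists often count choices of the less valuable option as exploration. Once the rewards are swapped, however, that option is usually the former favourite, and mere habit drives up the count.

Microscopists can likewise mistake charge for thickness. One scanning probe hovers lower over highly charged surfaces, making them seem sunken, so a weakly charged coating on top appears too tall. Both measures have a second input that their names conceal.

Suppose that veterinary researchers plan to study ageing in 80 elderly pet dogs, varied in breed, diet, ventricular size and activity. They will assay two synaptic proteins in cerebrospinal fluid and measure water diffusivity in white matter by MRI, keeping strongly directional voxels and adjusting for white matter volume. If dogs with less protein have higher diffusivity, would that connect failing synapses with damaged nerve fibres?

These measurements may have a second input too, and animals with more of it would look sicker. In place of habit or charge, we have the brain's fluid-filled ventricles. In older people, larger ones may dilute proteins while mixing fast-diffusing fluid into white matter voxels. The resulting association can outlast both of the planned precautions and resemble a biological discovery.

For dogs this is a suspicion, and the researchers should test it. They should regress ventricular volume on intracranial volume, so that a big head is not mistaken for enlargement, and add the standardized residual to each protein's model in turn. They should publish both slopes, with confidence intervals. A steady slope supports a link beyond ventricular size. A much smaller one cannot be disentangled from enlargement, which may itself reflect true tissue loss.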